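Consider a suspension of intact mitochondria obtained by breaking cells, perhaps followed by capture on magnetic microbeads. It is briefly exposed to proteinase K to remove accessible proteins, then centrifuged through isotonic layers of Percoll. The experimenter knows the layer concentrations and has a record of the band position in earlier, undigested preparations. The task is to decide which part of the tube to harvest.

A particle sinks until it meets a layer denser than itself. Here the particle includes whatever adheres to the mitochondrion, so its density is

ρ = (ρₘVₘ + ρₐVₐ)/(Vₘ + Vₐ),

where V is volume, m denotes the mitochondrion and a denotes attached membrane. Because that membrane is light, ρ is below ρₘ. Cutting its protein tethers reduces Vₐ, so ρ rises. Predicting no change because little protein is digested overlooks this term. Bead loss offers no reason to look higher, since microbeads do not alter the interface reached.

In 0.28 M sucrose, 25%, 35% and 50% Percoll start near 1.07, 1.08 and 1.10 g/mL. A rise of roughly 0.01 g/mL can therefore carry intact mitochondria from 25%/35% to 35%/50%, as happens in Acanthamoeba.

The procedure follows from this. Layer 2 mL of 50% as a catch layer, then 2 mL of 35% and 4 mL of 25%. Spin digested and undigested portions in parallel, expect the digested band lower, and assay both interfaces for markers and integrity. That check matters because the mechanism is inferred, and other organisms may not shift.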